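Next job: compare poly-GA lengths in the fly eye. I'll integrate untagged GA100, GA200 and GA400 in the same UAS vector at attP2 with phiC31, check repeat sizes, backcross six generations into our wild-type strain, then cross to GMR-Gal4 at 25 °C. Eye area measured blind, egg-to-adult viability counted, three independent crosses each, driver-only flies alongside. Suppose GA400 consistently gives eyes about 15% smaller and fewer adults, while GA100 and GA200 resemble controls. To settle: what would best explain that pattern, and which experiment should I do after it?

The obvious reading is that poly-GA toxicity depends on length, with damage becoming detectable somewhere between 200 and 400 repeats at this expression level. Fewer adults is compatible with that, since GMR-Gal4 also has some activity outside the eye.

That reading would fail if GA400 sat in a more active genomic position, disrupted a gene, or carried a harmful background variant. However, all three constructs share a vector and the attP2 site, so any effect of the site applies equally to GA100 and GA200, which look normal. Repeat sizes will have been checked, and six backcrosses replace roughly 98% of the unlinked background. A surviving variant would have to be unique to GA400, probably close to attP2, and able to reduce both eye size and survival in a single copy. That is too unlikely to justify rebuilding the lines.

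The next experiment is to ask whether the same length dependence appears in mature neurons. I'll express the three constructs with elav-GeneSwitch, starting RU486 after eclosion, and measure lifespan and climbing against uninduced siblings and drug-fed driver-only flies. Measuring soluble and insoluble poly-GA in heads will show whether toxicity tracks accumulation or aggregation. This also tests whether the shorter repeats become harmful over weeks, which a developing eye could miss.

The length explanation holds: GA400 is more toxic than GA100 or GA200 under these conditions.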